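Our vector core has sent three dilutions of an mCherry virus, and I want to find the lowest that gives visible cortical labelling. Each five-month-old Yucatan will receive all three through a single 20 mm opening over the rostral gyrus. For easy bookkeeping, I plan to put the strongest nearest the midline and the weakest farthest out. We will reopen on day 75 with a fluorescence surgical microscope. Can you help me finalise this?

That order could give you a convincing but false dose response. By day 75 you are within the period when laterally placed sites end up under bone in these animals, while medial ones can still be seen. Your weakest dilution might vanish purely because of its position. How often and how far this happens is uncertain, as it has been observed only to a limited extent.

Arrange the three injections front to back along the midline side instead, and vary their order between pigs. Stay off the sagittal sinus and the cortical vessels. Do your bookkeeping on a photograph, marking each dilution relative to nearby vessel branches. You need that record even for medial sites, because no safe clearance has been worked out.

On day 75, identify the three positions under white light. Extend the hole over any that bone conceals, resecure the window and then switch to fluorescence. An uncovered but dark position calls for a search for opaque membrane, with removal and a fresh window if you find it.

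Reject a dilution only when its site is in clear view and still shows no label.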